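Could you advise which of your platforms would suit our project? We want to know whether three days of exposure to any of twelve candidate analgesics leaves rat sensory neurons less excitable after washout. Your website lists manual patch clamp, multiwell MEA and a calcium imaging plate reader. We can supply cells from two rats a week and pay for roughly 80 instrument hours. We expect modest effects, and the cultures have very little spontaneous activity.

I'd use manual patch clamp. It measures modest changes in excitability directly, works in silent neurons and needs few cells. MEA would need evoked activity and denser cultures than your supply may allow, while a calcium plate reader can miss small threshold shifts and confuse reduced calcium entry with reduced firing.

The constraint is throughput. At two or three usable cells an hour, 80 hours buys about 160 to 240 cells, too few to test all twelve thoroughly, so I'd work in stages.

1. Spend about 8 hours establishing variability and checking the protocol. Choose one population, such as neurons under 30 µm. Record resting potential and input resistance, then measure rheobase from -60 mV with both 1 s ramps and 1 s steps, and count spikes at one to four times step rheobase. Step rheobase alone can miss reduced sodium current, because an abrupt step can trigger a spike before the channels inactivate. Set a ramp ceiling that fires most controls, such as 1 nA. If a cell fires only to steps, keep its ramp rheobase as censored at the ceiling, and compare the fraction responding too.
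2. Use about 42 hours to screen each compound at one nontoxic concentration, with seven or eight cells each, spread across rats, and vehicle controls every day. This will only rank candidates and could miss weak ones.
3. Use the remaining 30 hours to compare the best two against vehicle in fresh cultures, aiming for 20 to 30 cells per group from at least four rats. Record blind and account for rat in the analysis.

About 25 cells per group detects a difference of 0.8 standard deviations with 80% power, before allowing for clustering by rat. If you expect less, shortlist two or three compounds beforehand and skip the screen.

If all twelve need a fair test, calcium imaging with graded electrical stimulation, where available, is the better first pass, followed by patching the hits. MEA becomes attractive if you later want to follow recovery over days and can evoke stable firing by warming or stimulation.

Whichever you choose, stagger dosing so that culture age and time since washout match across groups. Check viability too, and retest hits after a longer washout, since retained drug can mimic a lasting change.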